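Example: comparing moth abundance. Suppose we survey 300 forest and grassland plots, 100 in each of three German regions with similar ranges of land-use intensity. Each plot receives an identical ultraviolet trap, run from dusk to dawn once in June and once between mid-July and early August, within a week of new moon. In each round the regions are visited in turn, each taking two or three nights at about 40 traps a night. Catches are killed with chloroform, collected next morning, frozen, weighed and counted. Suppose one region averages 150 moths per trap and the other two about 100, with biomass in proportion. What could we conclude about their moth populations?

I start from what a light trap counts, which is moths that are both present and flying that night. Flight depends strongly on temperature, wind and rain. Trapping near new moon controls moonlight, but leaves all of those free to vary.

Would weather average out over 100 plots? I don't think so, because about 40 traps share each night and the regions are visited in turn. Each region is represented by only four to six nights, in two short spells of weather that the other regions may not share. Extra traps just measure those particular nights more precisely.

How much would it take? As a rough estimate, catches can rise by 10 to 20% per degree, so nights averaging two to four degrees warmer could produce the whole 1.5-fold difference. That is ordinary variation between summer weather spells, and even one exceptionally warm, still night could supply much of the excess. Proportional biomass doesn't reassure me, since it comes from the same catches and only shows that average moth size was similar.

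I can therefore conclude that more moths were caught in one region on those nights, but not that its populations are larger. I would check whether the excess recurs in both rounds and survives adjustment for nightly temperature, wind and rain, treating night as a grouping factor, though so few nights may not separate weather from region. To settle it, I would trap all three regions concurrently over many more nights, with temperature loggers at the plots.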